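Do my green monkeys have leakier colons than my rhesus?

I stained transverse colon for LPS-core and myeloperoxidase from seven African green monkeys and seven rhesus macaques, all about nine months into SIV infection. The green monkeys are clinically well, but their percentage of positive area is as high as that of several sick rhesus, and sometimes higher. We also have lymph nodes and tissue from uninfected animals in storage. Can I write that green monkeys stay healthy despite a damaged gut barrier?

Those stains cannot support that claim. Green monkeys can reach such levels without any infection and with their epithelium intact, whereas healthy rhesus start much lower.

Stain your uninfected tissue alongside the infected samples, and measure the change separately for each species. Add claudin-3 to find the percentage of epithelial length that is broken, and look for LPS in axillary nodes. Claim damage only if staining exceeds the species' own baseline, with breaks and distant spread. In your green monkeys, expect unchanged staining, a continuous lining and nearly empty nodes, which together mean that the LPS is contained locally.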